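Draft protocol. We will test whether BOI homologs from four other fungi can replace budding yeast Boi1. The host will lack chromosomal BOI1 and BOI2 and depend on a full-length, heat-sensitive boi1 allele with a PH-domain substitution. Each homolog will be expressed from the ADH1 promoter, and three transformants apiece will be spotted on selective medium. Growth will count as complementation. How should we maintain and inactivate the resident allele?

Comments. Any rescue assay assumes that the challenge leaves the host unable to grow by itself. It is tempting to make sure by pushing harder, but a greater stress can call up responses that repair the deficiency. If heat did that here, the host's own Boi1 would support growth, and inactive homologs could all appear functional.

The customary 37°C carries this risk. Several full-length boi1 mutants fail at 35°C but recover at 37°C, possibly because the lipid PI(4,5)P2 increases and supports the damaged domain. I suggest the following.

1. Carry the allele on a centromeric plasmid, since attempts to obtain such alleles by integration have failed. Remove the wild-type covering plasmid on 5-FOA at 26°C.
2. Spot serial dilutions of the host and its parent at 26°C, 33°C, 35°C and 37°C, measuring each shelf.
3. Test the homologs at the temperature that stops the host, most likely 35°C, with empty vector and wild-type BOI1 on every plate.
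4. Score after two days, and reject plates on which the empty-vector control grows, because upward drift can mimic complementation.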